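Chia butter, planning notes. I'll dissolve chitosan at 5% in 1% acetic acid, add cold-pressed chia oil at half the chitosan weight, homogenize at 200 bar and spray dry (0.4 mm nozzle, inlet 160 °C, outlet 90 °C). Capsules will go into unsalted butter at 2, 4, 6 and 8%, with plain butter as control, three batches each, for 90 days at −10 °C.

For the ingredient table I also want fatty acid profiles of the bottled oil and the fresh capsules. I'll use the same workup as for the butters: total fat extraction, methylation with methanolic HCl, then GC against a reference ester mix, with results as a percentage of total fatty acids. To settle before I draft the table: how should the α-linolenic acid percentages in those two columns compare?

I'm comparing the same oil in both columns, because chitosan contributes essentially no fatty acids. Expressing results as a percentage of total fatty acids also removes the dilution by wall material.

Could the hot air destroy enough α-linolenic acid to matter? It is the most oxidizable component, but evaporation keeps the droplets well below the 160 °C inlet, and drying takes seconds, with particles approaching the outlet temperature at most. Starting from roughly 60%, I'd have to lose about a tenth of it, with nothing else lost, to lower its share by around two and a half points. That is extensive oxidation, far beyond what I'd expect in promptly collected fresh powder, even if the peroxide value rises.

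I also wonder whether the chitosan wall will hold back oil in an extraction used for butter. It may, which would understate oil content, but trapped and extracted oil contain essentially the same triglycerides, so the proportions should barely move.

I'd draft the table expecting nearly identical α-linolenic acid percentages, roughly 60 to 65% in both depending on the bottle, with the fresh capsules equal to the oil or perhaps a point or so lower.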